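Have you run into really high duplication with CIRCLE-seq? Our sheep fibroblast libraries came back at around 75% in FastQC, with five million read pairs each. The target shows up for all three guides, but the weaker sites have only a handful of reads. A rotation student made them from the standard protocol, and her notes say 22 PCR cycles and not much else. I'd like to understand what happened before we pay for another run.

That level isn't necessarily a problem for CIRCLE-seq. Real reads start at the same Cas9 cut positions, so FastQC counts independent molecules as duplicates. The 22 cycles are also standard, and weak sites often have only a handful of reads.

The main alternative is that too few molecules entered the PCR, through poor circle recovery or inefficient cleavage or ligation. Adapter dimers can also inflate the figure. They would appear among FastQC's overrepresented sequences, and another bead cleanup should remove them.

You can tell from the data you have. After alignment, see where the duplicates fall. If they cluster at the target and guide-like sites, that's enrichment. If random background positions also form tall stacks, the libraries have low complexity. Then call sites using 25%, 50% and 100% of the reads. More sequencing is only worth buying if the list is still growing.

If complexity is low, remake the libraries in duplicate from 25 µg DNA preps, with a measured 125 ng of circles per cleavage reaction and a no-Cas9 control. The Qubit's history may still hold the student's yields. If circles run short despite good cleanups, test enzymatic fragmentation (such as KAPA HyperPlus) on about 4 µg, since it may give much better recovery than sonication. If complexity is fine, keep these results and move on to amplicon sequencing in edited fibroblasts, including weak sites that resemble the guide and are absent from any control.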